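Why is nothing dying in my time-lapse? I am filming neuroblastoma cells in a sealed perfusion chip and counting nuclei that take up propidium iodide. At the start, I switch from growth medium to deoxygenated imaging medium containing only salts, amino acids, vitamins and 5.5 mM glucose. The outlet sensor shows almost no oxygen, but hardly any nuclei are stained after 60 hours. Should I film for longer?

First put 10% fetal calf serum in the perfusate, deoxygenate it, and start with unstarved cells. Your medium switch removed a major stimulus for protein synthesis. With that ATP expense reduced, glycolysis may keep the cells alive, so a longer film could show little more. Expect a translation blocker, such as 5 µg/mL cycloheximide, to protect despite serum. Run channels with and without serum alongside oxygenated controls for up to 72 hours, because this is established in only one line, and some non-neuronal tumour cells fare worse when serum falls.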